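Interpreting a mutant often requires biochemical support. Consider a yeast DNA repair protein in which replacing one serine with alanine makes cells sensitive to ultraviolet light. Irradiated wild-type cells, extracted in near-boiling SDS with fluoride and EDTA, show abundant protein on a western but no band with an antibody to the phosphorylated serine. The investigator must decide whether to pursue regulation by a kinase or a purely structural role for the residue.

Choosing the structural explanation now could discard a real regulatory mechanism. That choice treats the blot as a record of the living cell, although extraction in hot SDS can leave a protein readily detectable and its phospho-signal absent. Phosphatase inhibitors do not exclude this outcome, and purifying the protein from the same extract may simply carry it forward.

The decision should therefore wait for a paired extraction. One irradiated culture is divided and snap-frozen. One pellet is treated as before, while its partner is broken with glass beads in cold Triton buffer containing phosphatase and protease inhibitors, then mixed with loading buffer without heating. About 50 µg of each is run side by side and probed with both antibodies.

A band peculiar to the bead extract, and missing from the alanine mutant prepared identically, justifies pursuing a kinase, although it does not prove that phosphorylation explains the phenotype. Two blanks call for a recovery check and then enrichment.

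Support for this precaution comes from a single site, and most phosphoserines survive brief boiling. The paired lanes show whether it matters for the protein at hand.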